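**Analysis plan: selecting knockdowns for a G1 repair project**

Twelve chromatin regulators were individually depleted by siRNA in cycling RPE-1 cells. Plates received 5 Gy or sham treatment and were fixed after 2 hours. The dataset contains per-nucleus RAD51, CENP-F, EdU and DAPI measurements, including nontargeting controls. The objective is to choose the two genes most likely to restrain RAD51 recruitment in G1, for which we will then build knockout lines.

Ranking directly on RAD51-positive G1 nuclei could select genes that merely maintain the G2 checkpoint. Their depletion would let more damaged G2 cells divide, each yielding two daughters that our markers cannot distinguish from cells irradiated in G1. Existing rankings will therefore be provisional.

**Deciding experiment.** Candidates and controls will be retested, sham and irradiated, with vehicle or nocodazole from 1 hour before exposure through fixation. Titration will begin at 50 ng/mL and identify the lowest concentration giving mitotic accumulation without anaphases or telophases in shams.

**Endpoint.** EdU will be continuous, and labeled, mitotic and 4N cells will be excluded. We will score about 200 G1 nuclei per condition in each of three experiments and subtract matching shams.

**Selection.** Genes will be ranked by their induced response under nocodazole relative to the nontargeting control. S/G2 RAD51 foci must remain intact, and RPA staining will assess resection. Hits seen only with vehicle will be classed as probable carry-over.

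**Limits.** Support for this control comes from one fibroblast line, so the paired arms will establish its effect here.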